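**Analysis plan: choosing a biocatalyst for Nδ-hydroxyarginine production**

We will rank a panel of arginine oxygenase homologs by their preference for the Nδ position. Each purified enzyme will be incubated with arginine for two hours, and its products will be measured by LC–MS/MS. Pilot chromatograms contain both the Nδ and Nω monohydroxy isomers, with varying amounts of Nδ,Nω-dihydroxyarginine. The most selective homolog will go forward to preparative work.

Raw isomer ratios could penalize a selective enzyme, because its dihydroxy product may spontaneously lose the Nδ hydroxyl and leave the Nω isomer. Before ranking, we will therefore measure each quenched, protein-free supernatant immediately and again after six hours, one day and seven days at room temperature. Each isomer will be normalized to an internal standard. Any that rises while dihydroxyarginine falls will be flagged as having a nonenzymatic source. Because the breakdown rate is poorly established, affected homologs will be ranked using early samples taken before dihydroxyarginine forms.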